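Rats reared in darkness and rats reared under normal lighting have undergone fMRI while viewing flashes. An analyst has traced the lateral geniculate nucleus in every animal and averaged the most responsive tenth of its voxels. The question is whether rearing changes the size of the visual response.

An outline determines which voxels compete for selection, so measured amplitude equals true amplitude plus an outline-dependent error. Subtracting group means gives

measured difference = true difference + (dark-reared error − control error).

Those errors need not cancel. Remeasure every rat with a common template, keeping the selection rule unchanged. Traced minus template amplitude eliminates the true amplitude, so comparing it between groups tests for unequal outline effects. Then separately vary selection, using one fixed voxel set across conditions.

Evidence for this concern is thin and comes from human auditory imaging. Claim a rearing effect firmly only if both outlines give a similar size and direction.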